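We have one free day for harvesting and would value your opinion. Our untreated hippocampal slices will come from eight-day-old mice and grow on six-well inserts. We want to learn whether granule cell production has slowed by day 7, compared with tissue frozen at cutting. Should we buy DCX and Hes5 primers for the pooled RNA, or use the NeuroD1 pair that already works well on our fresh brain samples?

Success on fresh brain shows that your primers amplify. It doesn't show that a stage marker still reports cell production after a week outside the animal. Cultured cells can alter when they express a gene, and pooled RNA hides which ones are responsible. Granule cells may keep NeuroD1 on as they mature, an untested possibility, and you could wrongly decide that nothing had slowed.

Buy the new primers. Bulk NeuroD1 can remain close to its initial level for two weeks in such slices, although production falls about 90% within one. DCX and Hes5 roughly halve by day 3 and later reach 20–30% of baseline, so day 7 should show a clear drop. Pool four to six slices per sample, compare with your day 0 tissue, and treat the drop as an understatement of the neurons lost.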